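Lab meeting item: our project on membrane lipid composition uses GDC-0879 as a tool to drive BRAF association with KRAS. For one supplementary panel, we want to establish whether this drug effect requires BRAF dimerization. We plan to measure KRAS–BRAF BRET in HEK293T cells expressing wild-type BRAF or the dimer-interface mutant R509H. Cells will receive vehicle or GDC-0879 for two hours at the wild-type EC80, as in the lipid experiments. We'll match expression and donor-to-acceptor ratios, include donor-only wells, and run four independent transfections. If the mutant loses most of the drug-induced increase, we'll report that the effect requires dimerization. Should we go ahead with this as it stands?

We need GDC-0879 to enter the cell, occupy BRAF, shift it towards an open conformation and thereby increase its association with KRAS. Entry should be the same for both constructs, and two hours should be ample. At the readout, matched expression and donor-to-acceptor ratios, with donor-only wells, deal with the main BRET artefacts, and four transfections should resolve a large loss.

Occupancy is less secure. GDC-0879 favours the kinase conformation with the αC helix inward, which is also the conformation stabilized by dimerization. Since drug binding promotes dimerization, dimerization must in turn favour drug binding. R509H can therefore reduce the drug's apparent potency, and a concentration chosen on wild type may occupy much less of the mutant.

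Would that matter at our dose? With a Hill slope of one, the EC80 is four times the EC50. If the mutation shifted the EC50 tenfold, purely as an illustration, the response would fall from 80% to about 29% of an unchanged maximum. We would lose most of the increase and meet our criterion, even though fully occupied mutant associated with KRAS perfectly well. That alternative is mechanistically plausible, because inhibitor binding could loosen autoinhibition and expose the RAS-binding region without needing a partner kinase. Matching the lipid experiments keeps the dose consistent, but cannot separate these explanations.

As it stands, we run a real risk of reporting a potency shift as a requirement for dimerization. We should replace the single dose with full concentration–response curves for both constructs, extending as far above the wild-type EC80 as solubility and cell health allow. A mutant curve that reaches a similar maximum further right would mean that the interface affects potency, whereas a clearly lower plateau would support dependence on an intact dimer interface. If the mutant stays flat or never plateaus, we should confirm that the drug engages it in cells before claiming a requirement.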